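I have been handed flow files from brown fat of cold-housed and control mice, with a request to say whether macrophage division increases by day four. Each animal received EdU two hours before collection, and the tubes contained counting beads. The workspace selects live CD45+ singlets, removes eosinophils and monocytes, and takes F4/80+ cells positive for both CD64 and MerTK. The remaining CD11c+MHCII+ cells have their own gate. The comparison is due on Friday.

My first question is what could be carrying the EdU. When macrophages in cold brown fat are defined by F4/80 alone, monocyte-derived dendritic cells get counted with them, and their division can pass for macrophage division. This workspace already requires CD64 and MerTK together and puts dendritic cells elsewhere. Identity has been dealt with, so I can use the gate as supplied and do the ordinary comparison.

I will check compensation, set a consistent EdU threshold and make sure each sample has enough macrophage events. For each mouse, I will divide EdU-positive macrophages by all macrophages and use the beads to calculate cells per depot. Then I will compare the housing groups, treating the mouse as the replicate and reporting the difference with a confidence interval.

If labelling rises, I will report increased macrophage proliferation. If it does not, I will say that we detected no increase during that pulse on day four. Neither answer needs more staining, so I can start on the files today.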